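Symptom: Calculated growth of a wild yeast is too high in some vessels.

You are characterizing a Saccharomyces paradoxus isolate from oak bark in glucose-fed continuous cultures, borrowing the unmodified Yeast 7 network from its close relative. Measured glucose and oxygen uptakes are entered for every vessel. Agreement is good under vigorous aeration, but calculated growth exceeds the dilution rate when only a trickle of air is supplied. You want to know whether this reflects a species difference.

Likely cause: The borrowed network contains an unsupported mitochondrial aspartate transport reaction, r_1117. A loop through it boosts growth when glucose uptake is high relative to oxygen uptake, despite both constraints.

Remedy: Give r_1117 bounds of (0, 0) and recalculate every vessel. The block's benefit needs confirming for your species, so compare residuals before and after. If poorly aerated vessels remain overpredicted, fix growth at its optimum, minimize summed absolute fluxes and inspect loops carrying far more flux than substrate uptake. Resolve these before inferring a species difference or refitting ATP maintenance.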